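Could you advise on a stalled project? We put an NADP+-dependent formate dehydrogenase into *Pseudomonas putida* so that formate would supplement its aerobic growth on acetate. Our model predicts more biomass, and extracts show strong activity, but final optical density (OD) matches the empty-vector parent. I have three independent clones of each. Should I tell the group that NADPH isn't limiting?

Not yet. Formate can inhibit respiration, and extra NADPH may add enough reactive oxygen species (ROS) to cancel its own benefit. Neither your model nor your extracts would show that cost. Evidence comes from one yeast lineage, and other labs' findings are mixed, so test it in your bacterium.

Grow all clones in flasks with and without 10 mg/L butylated hydroxytoluene, vortexed in from a 1,000-fold acetone stock. Give controls equal acetone, and reduce the dose if the parent suffers. Passage repeatedly alongside carbon-free controls.

From final biomass, calculate I = (treated engineered / treated parent) / (untreated engineered / untreated parent), with a log-scale confidence interval. A hidden benefit requires I above one and the treated engineered strain beating the treated parent. Equal improvement means only general stress relief.

Check ROS with dichlorofluorescin diacetate. If it stays high, the test is inconclusive. If it was never raised, or falls without better growth, examine enzyme flux, ATP or assimilation. If growth is rescued, confirm with another kind of protection, then try coexpressing superoxide dismutase.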